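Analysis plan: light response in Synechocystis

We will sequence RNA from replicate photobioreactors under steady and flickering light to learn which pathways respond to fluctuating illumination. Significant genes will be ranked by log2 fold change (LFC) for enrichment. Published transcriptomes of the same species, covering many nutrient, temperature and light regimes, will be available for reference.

The reference transcriptomes let us measure each gene's general variability, which favors habitually variable pathways in Mycobacterium tuberculosis fold-change rankings. To check Synechocystis, we will correlate variability (mean-corrected standard deviation of log expression) with significant genes' |LFC|. Given a positive correlation, we will regress log10|LFC| on log10(variability) by LOESS within each direction. Residuals e and the direction's mean prediction m yield scores of sign(LFC) × (10^e + 10^m). As neither ranking is demonstrably more accurate, both enrichments will be presented. Gained pathways will require independent confirmation, and lost pathways will remain candidates.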